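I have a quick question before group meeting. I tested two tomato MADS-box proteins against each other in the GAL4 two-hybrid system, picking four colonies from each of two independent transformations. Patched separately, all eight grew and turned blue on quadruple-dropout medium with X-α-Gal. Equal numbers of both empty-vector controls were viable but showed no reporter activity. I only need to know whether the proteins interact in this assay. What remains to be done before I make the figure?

You can make the figure now. Scoring 50–100 colonies matters when a pair seems negative or sporadic, because a true interaction sometimes activates the reporters in only a small minority of co-transformants. Yours responded in every colony, across independent transformations, with clean controls, so a few colonies are sufficient.

Show the reporter and plasmid-selection plates side by side, including both empty-vector controls. Give the incubation time and the positives over viable colonies for each transformation in the legend. State that the proteins interact in yeast, without inferring how tightly they bind.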